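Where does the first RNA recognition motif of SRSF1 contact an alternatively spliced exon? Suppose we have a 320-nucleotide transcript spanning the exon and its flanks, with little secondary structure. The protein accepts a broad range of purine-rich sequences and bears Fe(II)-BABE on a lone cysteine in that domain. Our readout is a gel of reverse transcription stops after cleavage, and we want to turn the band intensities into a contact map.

Begin with what makes a band. Radicals react close to the iron that produces them, so cleavage reflects local occupancy multiplied by radical yield. For a site with dissociation constant K and free conjugate P, occupancy is P/(P + K). In a purified mixture, raising P fills weak sites as well, and an unfolded transcript has many.

Competitors change occupancy to P/[P + K(1 + C)], where C sums their concentrations divided by their dissociation constants. A tight site stays nearly full while P greatly exceeds K(1 + C), but a weak site empties. We therefore want competitors together with ample conjugate. This is probably why dilute nuclear extract can clarify a map even though it absorbs some radicals.

To set this up, heat the RNA momentarily to 95°C and cool it abruptly. Combine it at 0.1 µM with 20 mM HEPES-KOH at pH 7.4, 100 mM KCl and 2.5 mM MgCl₂. Provide C through 9% (v/v) splicing-competent nuclear extract, accompanied by 1 mM ATP and 20 mM creatine phosphate, neither of which is known to be essential. Provide P through 0.9 and 1.2 µM conjugate in separate reactions of roughly 33 µL. Let binding proceed for 30–45 minutes at 30°C, and cool for 5–10 minutes.

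Radicals then come from 5 mM fresh ascorbic acid and 0.025% H₂O₂ during 10 minutes on ice. The need for peroxide rules out catalase-rich reticulocyte lysate. End the reaction with an equal volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol, and purify the RNA for reverse transcription.

Stops also arise without tethered iron, so measure these using mock-conjugated cysteine-free SRSF1 in the same extract. Scale lanes by invariant bands and calculate sample divided by control. Values from 2 upward are strong, and values of 1.2–2 are weak and require replication.

Since C is unknown and experimental support is slight, vary the dose with and without extract and select the largest reproducible ratios. Alternative registers divide occupancy, which favours substrates with few sites. Finally, the variant must still regulate splicing, and cuts should vanish when either binding partner's contact site is mutated. Occupancy alone cannot show that regulation needs the contact.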